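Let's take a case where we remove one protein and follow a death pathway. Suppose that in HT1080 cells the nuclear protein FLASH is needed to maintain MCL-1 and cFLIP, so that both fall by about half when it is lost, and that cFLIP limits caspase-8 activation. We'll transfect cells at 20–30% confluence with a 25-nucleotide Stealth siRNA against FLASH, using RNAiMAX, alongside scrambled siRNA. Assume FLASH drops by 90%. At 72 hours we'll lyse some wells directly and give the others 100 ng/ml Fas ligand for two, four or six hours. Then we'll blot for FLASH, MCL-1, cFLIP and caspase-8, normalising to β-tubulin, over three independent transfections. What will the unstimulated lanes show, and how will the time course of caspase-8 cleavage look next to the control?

Let's follow the proteins from the well to the band. As FLASH falls, MCL-1 and cFLIP turn over quickly, so by 72 hours they should have reached their lower levels. Less cFLIP doesn't itself cleave caspase-8, which still needs to be brought together at a signalling complex. Once we add Fas ligand, procaspase-8 is recruited through FADD and becomes p43/p41 and then p18, and we need an antibody that sees those products.

Where could we lose them? The cells with the most cleaved caspase-8 detach, so discarding the medium would selectively remove our signal. To erase the difference, we would have to lose much of the responding population. That is unlikely at two hours but plausible by six, so we pool floating and attached cells. Lysing in SDS also keeps nuclear FLASH from being left in a pellet.

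Could the final ratio mislead us? FLASH supports histone production, so its loss can slow growth and leave fewer cells. Equal protein loading and β-tubulin largely account for that. Tubulin per unit protein would have to roughly double to mimic a halving of both targets, which is unlikely.

So in the unstimulated knockdown lanes we expect FLASH at about 10% of control, MCL-1 and cFLIP at about half, and steady tubulin. Caspase-8 should remain mostly full length, at about 55/53 kDa, with little or no cleavage. With Fas ligand, we expect earlier and stronger cleavage than in the scrambled control. As a rough guide, p43/p41 and p18 should be clearer at two to four hours, with greater precursor loss by six, while the control lags. The gap may narrow late as precursor runs out and p18 is degraded. Reduced cFLIP is the direct explanation, while reduced MCL-1 could add to it through mitochondrial amplification and caspase feedback.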